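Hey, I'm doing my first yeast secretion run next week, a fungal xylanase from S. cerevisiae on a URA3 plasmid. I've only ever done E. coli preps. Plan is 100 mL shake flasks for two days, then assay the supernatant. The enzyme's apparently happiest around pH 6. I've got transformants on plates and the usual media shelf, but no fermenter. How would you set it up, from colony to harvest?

I'd grow it in buffered, uracil-free medium with casamino acids, since unbuffered yeast medium falls to about pH 3 and can inactivate your enzyme. Per litre, use 6.7 g yeast nitrogen base (with ammonium sulfate, without amino acids), 20 g glucose, 10 g casamino acids and 100 mM potassium phosphate at pH 6, then filter-sterilize. Casamino acids preserve URA3 selection, but add tryptophan and adenine at 50 mg/L each if your strain needs them.

Buffered SC-Ura also works. Make it with 1.7 g/L ammonium-free nitrogen base and 2.5 g/L each of ammonium sulfate and urea, whose effects on pH largely cancel (urea alone can slow growth). Light buffer then suffices, which helps because strong buffer can prolong lag near neutral pH. Use 12.6 mM Na₂HPO₄ and 3.7 mM citric acid, adjust to pH 6 and filter, since heat decomposes urea. Its effect on secretion is uncertain, so compare activity with a casamino acids flask.

Restreak three transformants and an empty-vector control on SC-Ura. Grow a colony of each overnight in 5 to 10 mL of selective medium, then inoculate 100 mL to OD600 0.1 in 500 mL flasks, preferably baffled. Shake at 30 °C and 220 rpm. That suits a constitutive promoter such as TEF1 or TDH3. For GAL1, which glucose represses, grow in 2% raffinose and add 2% galactose at about OD600 1.

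Check OD, pH and activity at 24 and 48 hours, and keep some culture going to 72 in case activity is still rising. Harvest at 3,000 g for 10 minutes at 4 °C. Keep the supernatant on ice and freeze the pellet.

Assay against 1% beechwood xylan at pH 6, starting with 15 minutes at 40 °C and a few dilutions. Leftover sugar gives a large background in the DNS assay, so desalt samples and include time-zero blanks, or use dyed xylan. For a gel, concentrate 10- to 20-fold in a 10 kDa spin filter, as yields are usually far below E. coli levels. Glycosylation may produce a high smear, which Endo H should sharpen.

If activity is low, assay lysed pellet too. Activity there points to poor secretion, so try 20 to 25 °C, then another signal peptide. If both are weak, try buffered YPD (galactose replacing glucose for GAL1), which gives more biomass at the cost of some plasmid loss.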